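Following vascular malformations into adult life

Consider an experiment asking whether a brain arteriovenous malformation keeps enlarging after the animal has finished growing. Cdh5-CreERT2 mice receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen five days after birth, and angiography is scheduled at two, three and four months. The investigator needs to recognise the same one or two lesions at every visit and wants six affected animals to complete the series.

The usual approach is to take a published gene-delivery dose and reduce it until it looks cautious. However, that starting point was chosen to transduce tissue widely, while each malformation needs only a rare initiating event. Tens of billions of genome copies (GC) can kill pups before weaning, and even 1×10⁹ GC leaves nearly 60 lesions and poorer survival.

The desired count should determine the dose. Allow roughly 1.6×10⁷ GC per lesion, making **3×10⁷ GC per pup** the starting point for two. Deliver this retro-orbitally in 10 µL under anaesthesia, with 100 µg subcutaneous tamoxifen in the same session.

Evidence for this conversion is sparse, and it does not carry over to other ages, capsids, promoters or backgrounds. Test each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking whole-brain counts, lesion separation and survival to four months.

Some brains will remain unaffected by chance. If 85% develop lesions and 80% of mice survive, six completed series require 6/(0.85 × 0.8), or nine Cre-positive pups, before adding a reserve.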